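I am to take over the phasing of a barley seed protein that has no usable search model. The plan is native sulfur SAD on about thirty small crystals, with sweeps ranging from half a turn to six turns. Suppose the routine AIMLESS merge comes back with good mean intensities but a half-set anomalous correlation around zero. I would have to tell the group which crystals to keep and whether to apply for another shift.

My instinct would be to prune, but a flat correlation describes the merged file, and the raw measurements may hold more. For weak, lightly damaged Ric-8A crystals, AIMLESS on mostly default settings leaves hardly any sulfurs findable, while phenix.scale_and_merge makes roughly nine in ten findable. That benefit is unproven for a barley protein, so I'll treat re-merging as my first move and check the outcome.

I need the unmerged files from all thirty crystals. Sets that look empty alone stay in, unless some subset proves clearly better. Since my sweeps are so unequal, I'll lower minimum_datafile_fraction from 0.30 to 0.05 to retain the short ones. BLEND's synthesis mode is no alternative, because it calls AIMLESS.

After running phenix.scale_and_merge, I'll cut the data where d″/σ drops to about 1.3–1.4 and allow SHELXD up to 10,000 trials. My check is a detached group of high CCall and CCweak scores, followed by an interpretable density-modified map. Only if the new merge is also weak will I request a shift, for long, low-dose helical sweeps on our best crystals.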